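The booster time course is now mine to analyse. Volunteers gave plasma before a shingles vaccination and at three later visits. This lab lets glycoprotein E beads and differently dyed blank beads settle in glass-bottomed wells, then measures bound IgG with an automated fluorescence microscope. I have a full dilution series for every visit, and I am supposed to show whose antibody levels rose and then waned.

Plasma curves on beads can level out at heights separated by orders of magnitude, so the plateau itself can carry antibody information. Someone's whole curve could sink tenfold between visits while its EC50 stayed put. I should therefore compare unnormalised curves taken at matched exposures. If their heights vary, I'll follow the blank-subtracted area under each curve, holding the log-dilution window constant across visits. I can't assume this carries over to our microscope, so some samples must also go through a separate quantitative test to confirm the ordering.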